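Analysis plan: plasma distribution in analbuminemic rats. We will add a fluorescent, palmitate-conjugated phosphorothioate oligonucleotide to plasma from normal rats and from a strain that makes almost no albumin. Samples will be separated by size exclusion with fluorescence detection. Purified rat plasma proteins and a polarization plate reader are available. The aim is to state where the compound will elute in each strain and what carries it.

Predictions will cover proteins that bind the backbone as well as carriers of fatty acids, because a panel limited to albumin and lipoproteins forces the answer "lipoproteins" once albumin is gone.

1. We will measure Kd for conjugated and unconjugated probe, at 2 nM, against albumin, histidine-rich glycoprotein (HRG), transferrin, HDL and LDL.
2. Each carrier will receive a weight w = C/Kd, where C is its molar concentration of binding sites. Its share at trace probe levels is w/(1 + Σw).
3. For the deficient strain, we will drop albumin, use that strain's measured concentrations, since other proteins may rise, and sum shares by elution window.
4. We will check the prediction in whole plasma with free-probe and unconjugated controls, and titrate both plasmas.

Our working expectation is a main peak that stays at 60–80 kDa. HRG is scarce, but it binds with low-nanomolar affinity and elutes near albumin. This expectation rests on thin mouse evidence and may not hold in rats. We will name a carrier in either strain only after selective depletion and add-back.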